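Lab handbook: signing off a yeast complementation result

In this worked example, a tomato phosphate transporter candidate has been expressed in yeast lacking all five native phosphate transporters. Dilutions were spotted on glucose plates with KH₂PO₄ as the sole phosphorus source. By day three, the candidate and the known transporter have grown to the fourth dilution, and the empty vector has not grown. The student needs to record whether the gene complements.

1. Check growth on phosphate alone. A weak transporter may fail to meet the cell's entire demand, so negatives need retesting with 1 mM glycerol-3-phosphate as basal support. This candidate already rescues clearly, so skip the supplement.
2. Record positive complementation, because the empty vector failed on the same plate while the known transporter grew.
3. Confirm with liquid growth and phosphorus per dry mass in at least three biological replicates, because spots are only roughly quantitative.
4. Measure radiolabeled phosphate uptake if you need proof or kinetics, because growth is indirect evidence.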